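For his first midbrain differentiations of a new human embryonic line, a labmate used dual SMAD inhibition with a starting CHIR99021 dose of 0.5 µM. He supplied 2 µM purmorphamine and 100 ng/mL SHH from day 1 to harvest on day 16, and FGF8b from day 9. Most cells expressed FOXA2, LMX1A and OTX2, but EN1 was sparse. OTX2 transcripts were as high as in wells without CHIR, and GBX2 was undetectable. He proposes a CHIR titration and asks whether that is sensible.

His plan is sound. Sparse EN1 amid widespread FOXA2 can result from removing purmorphamine after about a week, before midbrain identity is complete. His cultures, however, had both purmorphamine and SHH right up to harvest. There was no early withdrawal to correct, so WNT dose is the natural thing to examine. Undiminished OTX2 transcripts also fit cells that remain too anterior.

He should try several starting CHIR concentrations around 0.8 µM, with 0.5 µM as his reference, and leave the Hedgehog schedule, FGF8b and harvest day as they are. The aim is a modest dip in OTX2 transcripts without induction of GBX2. Within that range, he should pick the dose that repeatedly gives the largest share of nuclei positive for both EN1 and LMX1A while maintaining FOXA2.

Too much CHIR can produce anterior hindbrain, which also expresses EN1, so the positive cells should carry OTX2 and KROX20 should remain low. He can go ahead with the titration as proposed.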